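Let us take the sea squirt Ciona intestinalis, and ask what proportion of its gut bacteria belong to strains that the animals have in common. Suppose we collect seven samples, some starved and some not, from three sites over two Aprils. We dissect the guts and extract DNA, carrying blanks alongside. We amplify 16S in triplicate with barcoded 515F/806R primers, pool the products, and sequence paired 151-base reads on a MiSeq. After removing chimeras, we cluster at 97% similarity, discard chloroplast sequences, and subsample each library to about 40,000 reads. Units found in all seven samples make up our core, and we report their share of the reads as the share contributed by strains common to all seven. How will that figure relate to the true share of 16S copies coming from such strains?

Our figure will overestimate the true share, possibly by a great deal, because the units we count are much broader than strains. Our reads cover about 250 bases of a slowly evolving gene, and clustering at 97% merges sequences differing at roughly seven positions. One unit can therefore hold many strains, and often several species. If each sample carried its own strain of the same abundant bacterium, we would assign all those reads to the core, although none came from a shared strain.

We might wonder whether seven April samples are too few, but our question concerns only those seven, so this just limits how far we can generalise. Primer bias could shift the share either way, and subsampling could drop rare shared strains, but neither is likely to offset the merging of abundant ones.

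We should therefore report the share belonging to common 97% units, and treat it as an approximate ceiling for strains. Even identical 16S sequences can conceal different strains, so we would need isolate genomes or strain-resolved metagenomics to go further.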